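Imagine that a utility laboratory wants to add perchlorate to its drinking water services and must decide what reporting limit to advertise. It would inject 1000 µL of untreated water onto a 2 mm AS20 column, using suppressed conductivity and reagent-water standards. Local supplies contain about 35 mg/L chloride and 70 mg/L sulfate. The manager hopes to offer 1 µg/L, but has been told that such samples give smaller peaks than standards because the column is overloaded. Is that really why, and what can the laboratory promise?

Overload is a possible explanation, as is poor integration of a peak riding on the tail of the major anions. Neither has been demonstrated. What is known is that the sample matrix causes the loss, which grows with larger injections and lower concentrations. At 1000 µL, area can be 30–45% low near 1 µg/L and 10–20% low near 5 µg/L. A reporting limit based on clean standards could therefore lead to customers receiving false passes.

Different laboratories obtain different results, so the promise must rest on an in-house check.

1. Analyze local water unspiked and spiked at the proposed limit, alongside an equal reagent-water standard, all in triplicate. Calculate recovery as 100 × (spiked − unspiked response) / standard response. At 85–115%, retain the method without correction.

2. Otherwise, reduce the volume and repeat. A 500 µL injection supports quantification from about 1.5 µg/L. Samples rich in perchlorate can be diluted into range.

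3. If recovery remains inadequate, use a barium/silver/hydrogen cartridge, adding calcium chloride when sample calcium is unknown. Invert each new cartridge and rinse with 15 mL of water. Load it vertically at 2 mL/min or less, discarding the first 6 mL. Process a blank, a standard and the spiked water identically. In chloride and sulfate solutions, recovery is nearly complete at 5 µg/L and about 85% near 1 µg/L.

4. Run treated samples on 2 mm AG20/AS20 columns with 35 mmol/L KOH at 0.25 mL/min, 30 °C and a suppressor current of 22 mA. Inject 750 µL, allow 30 minutes and calibrate over 1.5–15 µg/L. When resolution drops below 1.3, clean the original sample again on a new cartridge.

Borderline samples should be reanalyzed, not divided by recovery to declare an exceedance. The laboratory should advertise the lowest calibrated level that recovers 85–115%. If that is above what its customers need, it should budget for heart-cutting or mass spectrometric detection.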